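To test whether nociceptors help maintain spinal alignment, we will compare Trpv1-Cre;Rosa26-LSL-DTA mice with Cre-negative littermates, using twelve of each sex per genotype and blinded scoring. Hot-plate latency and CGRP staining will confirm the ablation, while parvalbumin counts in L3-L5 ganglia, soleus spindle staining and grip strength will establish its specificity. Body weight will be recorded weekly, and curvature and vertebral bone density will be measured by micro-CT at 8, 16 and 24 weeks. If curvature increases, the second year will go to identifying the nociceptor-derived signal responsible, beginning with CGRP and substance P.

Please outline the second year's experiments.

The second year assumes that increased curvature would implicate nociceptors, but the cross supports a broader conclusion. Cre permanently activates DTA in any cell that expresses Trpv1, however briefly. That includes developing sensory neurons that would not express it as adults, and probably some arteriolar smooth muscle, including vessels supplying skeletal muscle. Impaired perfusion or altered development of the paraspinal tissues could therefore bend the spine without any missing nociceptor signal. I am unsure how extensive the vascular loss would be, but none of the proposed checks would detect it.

The same logic applies to proprioceptors, whose loss is an obvious route to curvature. Could those serving the spine be missing while every planned control looked normal? They could, because soleus and grip strength test limbs, and L3-L5 counts are dominated by leg afferents. Transient Cre expression need not affect all proprioceptor subtypes equally, and losing a small back-muscle group would barely move a lumbar total. This is only a possibility, but it would undermine the whole peptide search.

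The second year should therefore begin with parvalbumin counts in mid-thoracic ganglia and absolute counts of innervated spindles in erector spinae, compared with littermates. The same muscle sections can be stained for arteriolar smooth muscle to address the vascular concern. If both are intact, move on to CGRP and substance P receptor blockade in normal mice and replacement in ablated mice. If either is damaged, the curve cannot be assigned to nociceptors, and peptide work should wait for an adult, neuron-restricted ablation shown to spare those cells.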